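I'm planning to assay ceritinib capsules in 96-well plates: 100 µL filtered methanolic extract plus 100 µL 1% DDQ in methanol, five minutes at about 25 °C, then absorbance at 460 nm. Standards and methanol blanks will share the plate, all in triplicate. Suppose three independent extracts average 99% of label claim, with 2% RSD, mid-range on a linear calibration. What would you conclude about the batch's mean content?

The obvious reading is that the batch contains about 99% of its labelled ceritinib. The drug acts as an electron donor to DDQ, giving a coloured product that absorbs near 460 nm, and your samples sit mid-range on a linear calibration, where interpolation is most reliable.

What gives me pause is having methanol in open wells. It evaporates readily, and if that concentrated the samples more than the standards, a low batch could look acceptable. How much could that matter here, though? Over five minutes at 25 °C, I'd expect a loss of roughly a few percent of the 200 µL. A plate reader also looks vertically through the well, so as solvent leaves, the concentration rises and the path shortens by almost the same factor. The absorbance barely moves. Any small effect on colour development or the meniscus is shared by the standards, which have the same solvent and incubation on the same plate, and the blanks take care of DDQ's own colour. Evaporation won't change the conclusion.

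As for precision, a 2% RSD across three independent extracts gives a standard error of about 1.2%, and a 95% confidence interval of roughly 94–104% of label claim. The difference between 99% and 100% is well within that scatter.

So the straightforward reading holds. I'd report a mean content of 99% of label claim (RSD 2%, n = 3), consistent with the labelled strength.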